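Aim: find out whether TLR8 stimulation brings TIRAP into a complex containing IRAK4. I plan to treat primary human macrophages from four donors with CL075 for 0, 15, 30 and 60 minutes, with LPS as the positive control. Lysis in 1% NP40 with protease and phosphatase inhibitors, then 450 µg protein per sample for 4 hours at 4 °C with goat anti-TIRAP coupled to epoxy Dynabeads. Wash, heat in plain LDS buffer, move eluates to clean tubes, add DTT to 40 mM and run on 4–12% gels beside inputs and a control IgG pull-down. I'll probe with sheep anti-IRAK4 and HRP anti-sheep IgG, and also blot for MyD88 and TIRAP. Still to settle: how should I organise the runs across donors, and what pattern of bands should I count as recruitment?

IRAK4 must first survive extraction in association with TIRAP. Some assembled complex may pellet with debris or dissociate over four hours, so a negative result needs a working LPS control and a look at the pellet and unbound fraction. Most IRAK4 will normally remain unbound.

Hot LDS then releases the captured proteins. Any accompanying goat antibody would yield heavy chain near IRAK4, at roughly 50–55 kDa, and anti-sheep IgG would recognise it. However, epoxy coupling anchors the antibody, and adding DTT after bead removal leaves its disulfide-linked chains behind. Leakage should be small and independent of stimulation. Anti-TIRAP beads processed without lysate will reveal any residue.

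The plan is therefore sound. Process each donor as a complete set, using one bead batch throughout, with the time course, LPS, control IgG and inputs run and transferred together. Normalise background-subtracted IRAK4 to recovered TIRAP and compare with that donor's time zero. Count as recruitment an IRAK4 band that rises after CL075 across donors, clearly exceeds both bead controls, and is not explained by changing inputs or TIRAP recovery. A parallel MyD88 rise near 33 kDa supports a shared signalling complex, without proving direct binding.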